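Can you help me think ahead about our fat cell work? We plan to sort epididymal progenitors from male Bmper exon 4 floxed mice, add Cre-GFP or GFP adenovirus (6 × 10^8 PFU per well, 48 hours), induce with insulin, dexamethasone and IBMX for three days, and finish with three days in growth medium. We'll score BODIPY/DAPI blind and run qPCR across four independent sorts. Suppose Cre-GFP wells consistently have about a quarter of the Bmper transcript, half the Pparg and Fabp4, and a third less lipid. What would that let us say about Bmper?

I'll start with what the comparison isolates. Both arms share the sorted cells, adenoviral exposure, GFP and induction, so the general effects of infection largely cancel, provided the two stocks transduce similarly. What differs is Cre and the deletion it makes.

Could Cre itself be responsible? Sustained high expression can damage DNA and slow division, and GFP virus doesn't control for that. The dose gives me pause, since 6 × 10^8 PFU on roughly 100,000 cells would be thousands per cell. However, adipose progenitors take up adenovirus poorly, so the nominal dose overstates delivery, and the remaining quarter of the transcript fits incomplete transduction. To explain the whole result, Cre would have to halve the adipogenic markers in an otherwise healthy-looking culture. Toxicity that strong would probably also leave fewer or abnormal nuclei, which the DAPI images will reveal. A smaller contribution is possible, but I don't think it is the likeliest main cause.

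I also wonder whether Bmper could fall simply because differentiation is poorer. A fourfold drop after delivering Cre to floxed cells is much more simply explained by excision, and genomic PCR across exon 4 would confirm that.

I would read this as good evidence that Bmper promotes adipogenesis in cultured male epididymal progenitors and is needed for their full differentiation under this cocktail. Lower Pparg and Fabp4 alongside less lipid point to reduced differentiation, beyond a change in fat storage alone. I would report lipid per nucleus with the cell counts, and Cre virus on non-floxed cells would be the direct way to exclude a Cre contribution, particularly if those counts fall. With partial depletion, the result wouldn't tell me whether Bmper is essential, nor would it establish a BMP signalling mechanism or a role in living mice.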